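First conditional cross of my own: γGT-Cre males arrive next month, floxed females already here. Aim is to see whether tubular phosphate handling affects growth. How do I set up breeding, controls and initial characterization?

Use two generations to get Cre-positive flox/flox mice, and compare them with Cre-negative flox/flox littermates. Assuming your gene is autosomal and your females are homozygous:

- Cross the Cre males to your females and keep Cre-positive flox/+ sons.
- Cross those to flox/flox females. A quarter of the pups will be knockouts and a quarter floxed controls.
- If knockout males are healthy and fertile, breed them to flox/flox females for half knockouts and half controls. Otherwise, repeat the previous cross.

Start three or four trios and allow five to six months for the first adult cohort. Keep Cre hemizygous, check both strain backgrounds, and breed a small Cre-only group with wild-type littermates to exclude effects of the transgene itself.

Genotype for Cre and the wild-type, floxed and deleted alleles. A deleted band in ear tissue flags germline or ectopic recombination, so set up that PCR now.

For characterization, start with 10 to 12 mice per sex and genotype, drawn from several litters:

- Confirm deletion in kidney cortex by qPCR across the floxed exon and by immunostaining, and check liver, gut, long bone and spine separately for recombination. Expect residual kidney signal, because this Cre mainly targets proximal tubules.
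- Weigh weekly from P7 and measure nose-to-anus length from weaning, blind to genotype. Renal Cre activity begins around one to two weeks after birth, so kidney-driven differences should emerge later.
- Score tails for curls from birth and radiograph spines for wedging or fusion. γGT-Cre can recombine in spine while long bone tests negative, which may shorten the body independently of the kidney if those cells use your gene. If the spine is positive or malformed, judge growth by femur length and consider confirming with an adult-induced proximal tubule driver.
- At about four and eight weeks, collect paired blood and spot urine for phosphate, calcium and creatinine, and calculate fractional phosphate excretion.
- At 8 to 10 weeks, measure PTH, intact FGF23, calcitriol and urea. Take kidneys for histology and NaPi-IIa and NaPi-IIc staining, and femurs for length and microCT.

Keep the diet fixed and sample at the same time of day, since both shift phosphate. Standard chow can mask a mild defect, so if baseline results are normal, try one to two weeks on about 0.1% phosphorus against a matched control diet.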